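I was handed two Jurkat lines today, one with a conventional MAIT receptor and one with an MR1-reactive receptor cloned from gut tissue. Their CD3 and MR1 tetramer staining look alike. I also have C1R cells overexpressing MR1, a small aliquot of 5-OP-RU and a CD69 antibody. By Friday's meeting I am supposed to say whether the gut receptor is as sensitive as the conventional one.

My habit would be to plate in the evening and stain the next morning, but that could manufacture a tie. CD69 piles up until it nears a plateau, and the poorer receptor then has hours to close the distance. I could miss a difference of about tenfold.

So I will plate at nine and stop at one, giving 4 hours. Each triplicate well gets 100,000 Jurkats and 50,000 ligand-treated C1R cells. Vehicle, receptor-negative and plate-bound anti-CD3 controls also stop at one, since I need to see whether either line is simply slow. I will record CD69 intensity and percentage positive among live, CD20-negative cells.

If the aliquot allows, I will cover 0.0001–1 nM and divide the weaker receptor's dose by the stronger one's at equal response. If I can afford only one dose, stopping early matters even more, and I can report only a ranking.

Support for exactly 4 hours is slim, so I will first check at 2, 4, 6 and 20 hours that the better line is clearly induced and still rising then. Should they tie, I will look earlier before calling them equivalent.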